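Cell biologists tend to assume that when a damage marker disappears, the damage has gone too. But the calcium chelator BAPTA-AM keeps the marker galectin-8 from collecting on torn membranes inside macrophages, while the tears remain. In general, a treatment can change a result by acting on a step that the readout needs.

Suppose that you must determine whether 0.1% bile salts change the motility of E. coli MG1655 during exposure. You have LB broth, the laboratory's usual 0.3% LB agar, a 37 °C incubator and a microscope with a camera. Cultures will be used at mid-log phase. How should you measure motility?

Ask whether the treatment could alter an intermediate step, and so counterfeit a response. For halo assays, it could.

| Role | Macrophages | Bacteria |
|---|---|---|
| Treatment | Chelator | Bile salts |
| Process | Damage | Swimming |
| Intermediate step | Marker recruitment | Passage through gel |
| Tempting conclusion | Less damage | Greater motility |

Limited observations indicate that bile salts can soften 0.3% agar even at 0.1%, so a wider halo may just mean a weaker gel. Exposing cells first and using bile-free plates gets around this, but can miss an effect that wears off.

Choose the microscope. Grow and keep cells in broth with or without bile, film both at the same temperature, and compare the fraction swimming and their speed, calculated as path length divided by time.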